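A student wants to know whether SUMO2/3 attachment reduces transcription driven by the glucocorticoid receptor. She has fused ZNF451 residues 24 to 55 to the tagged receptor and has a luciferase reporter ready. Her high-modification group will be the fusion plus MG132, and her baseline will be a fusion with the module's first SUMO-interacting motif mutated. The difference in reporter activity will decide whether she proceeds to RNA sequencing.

She should leave out MG132 and mutate both motifs in her baseline construct before comparing transcription.

**1. Why could her original design miss real repression?**

The groups may be closer in modification than she assumes. MG132 can decrease module-driven conjugation, probably by exhausting free SUMO2/3. Meanwhile, a single-motif mutant can keep enough activity to repress its target. Similar luciferase readings could then wrongly end the project.

**2. How should she establish that the groups differ in modification?**

She should immunoprecipitate the tag from matched wells lysed with 20 mM N-ethylmaleimide and calculate R, the SUMO2/3 signal per unit of tag signal. Dividing by R for a noncleavable receptor-SUMO2 standard approximates the modified fraction, with an upward bias from multiple SUMOs. Conjugates should disappear after four hours in 5 µM ML792.

**3. Could MG132 ever give her more modified receptor?**

Yes, it could if the receptor undergoes SUMO-dependent degradation. Findings are sparse and differ between laboratories, so she should compare R with and without the drug separately, and consider using it only after seeing an increase.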